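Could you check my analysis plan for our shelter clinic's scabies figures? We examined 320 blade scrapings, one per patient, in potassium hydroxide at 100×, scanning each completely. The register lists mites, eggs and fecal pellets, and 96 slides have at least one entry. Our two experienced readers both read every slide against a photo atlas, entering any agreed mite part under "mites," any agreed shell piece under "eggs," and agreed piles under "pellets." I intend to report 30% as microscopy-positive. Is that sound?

Yes, it is. A register with three headings undercounts when cut mites and hatched shells are passed over as debris, leaving slides with nothing intact to be called negative. Your readers identify those pieces from reference photographs and enter them as mites or eggs. Such slides are therefore already among your 96, and the ordinary calculation is appropriate.

1. **Confirm the denominator.** Make sure that the 320 rows represent slides actually examined during the reporting period and that none was entered twice. With one slide per patient, the percentage applies equally to slides and people.

2. **Count each positive slide once.** A slide with mites, eggs and pellets contributes a single positive. Adding the three column totals would count it three times.

3. **Divide positives by slides examined.** You have 96 ÷ 320 = 30%. If you want to show precision, the 95% confidence interval is about 25% to 35%, treating patients as independent. No upward adjustment or rereading is needed.

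4. **Describe the reading rules.** Give the mounting fluid and magnification, and mention the complete scans and double reading. State that "mites" included parts, that "eggs" included shell pieces, and that pellets counted only in agreed piles. Anyone comparing clinics will need those definitions.

5. **Word the finding plainly.** You can write, "Microscopy showed evidence of scabies in 96 of 320 patients sampled (30%)." The other 224 can be described as microscopy-negative.

6. **Include the usual limitation.** A blade can miss the few mites that a patient carries, so a negative slide does not exclude infestation. Your figure also describes only people selected for scraping and should not be presented as prevalence across the shelter.

Once the routine checks on the register are done, you can submit the figure as planned.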